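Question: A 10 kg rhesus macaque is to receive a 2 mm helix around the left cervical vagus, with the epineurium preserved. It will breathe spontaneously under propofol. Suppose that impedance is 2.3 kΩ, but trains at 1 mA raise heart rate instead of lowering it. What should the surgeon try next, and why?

Model answer: The response has the wrong sign, and the contents of the electrode have only been assumed. Where pathways with opposing actions run together, stimulating both can let the unintended one dominate.

Here the likely intruder is the sympathetic trunk, which in rhesus can lie against the vagus or share its covering. Normal impedance cannot exclude this. Accepting the result would misattribute cardiac acceleration to the vagus, and more current would not remove the intruder.

The surgeon should lift the coils and trace the trunk under magnification. It should be dissected away or, if merged, released by delicately opening the shared epineurium and sparing the fascicles. After reseating with the trunk outside every coil, the surgeon should repeat 30-second trains from 0.2 mA upward. Breathing should slow by over 20%, with little cardiac change. Loss of the tachycardia would support capture as the explanation, without proving that stimulation is purely vagal.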